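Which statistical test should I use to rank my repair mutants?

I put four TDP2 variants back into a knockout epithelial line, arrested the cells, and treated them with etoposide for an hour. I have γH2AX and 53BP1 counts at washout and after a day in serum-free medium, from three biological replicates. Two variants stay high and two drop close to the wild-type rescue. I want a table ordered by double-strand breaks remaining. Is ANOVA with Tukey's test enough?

That test can compare foci clearance, but a table of remaining breaks needs another measurement. Ranking by foci assumes that all your variants flag breaks equally well. If one stops flagging them before they are sealed, it can look rescued while being the most defective. Your second stain won't reliably catch this, as both report the same pathway.

Do neutral comets on the entire panel, above all the two variants that look fine, and include wild type and empty vector. Find an etoposide dose with clear tails below saturation. Take untreated, washout and 24-hour samples with matched vehicle, and repeat the staining at that dose. Keep apoptotic-looking comets out of the main average and report them separately.

In each of at least three independent repeats, compute E = mean treated tail moment − mean vehicle tail moment. Run your ANOVA on the 24-hour E values, leave unresolved variants tied, and list E(24)/E(0) too. If tails outlast foci, confirm by counting excess fragments in prematurely condensed chromosomes.

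The evidence for misranking is thin and concerns TDP1, so your paired assays will show whether it applies here. Comets also miss low damage levels, so absent tails don't prove complete repair.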